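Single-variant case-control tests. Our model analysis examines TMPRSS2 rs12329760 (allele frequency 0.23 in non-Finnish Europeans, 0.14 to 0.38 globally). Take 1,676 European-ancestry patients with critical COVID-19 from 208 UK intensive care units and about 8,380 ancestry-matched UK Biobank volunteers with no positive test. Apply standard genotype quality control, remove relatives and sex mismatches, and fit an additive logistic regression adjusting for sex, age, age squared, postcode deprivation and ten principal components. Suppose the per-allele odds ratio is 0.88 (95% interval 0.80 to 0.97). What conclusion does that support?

The obvious reading is that each copy of the allele is associated with about 12% lower odds of critical COVID-19, with a p value of roughly 0.01.

Biobank volunteers are healthier and more affluent than the general population, so could the controls have created this difference? The odds ratio corresponds to allele frequencies of roughly 0.21 in patients and 0.23 in controls. For ancestry to open that gap, around 15 to 25% of one group would have to come from populations at the extremes of the global range. Both groups are European and ancestry matched, and ten principal components address the finer structure. Alternatively, the allele would have to raise the odds of volunteering by about 14% per copy, which is implausibly large for one common variant acting on such a diffuse behaviour.

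The choice of controls is therefore unlikely to explain the result. As a test of a single candidate variant, it supports a modest protective association in people of European ancestry, with odds 3 to 20% lower per allele.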